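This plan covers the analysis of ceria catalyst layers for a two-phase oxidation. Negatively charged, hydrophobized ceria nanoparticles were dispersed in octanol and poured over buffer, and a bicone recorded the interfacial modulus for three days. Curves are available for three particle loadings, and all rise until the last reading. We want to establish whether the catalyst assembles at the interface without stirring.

The usual approach would be to repeat the runs with presaturated liquids and attribute any remaining rise to adsorption. However, dissolved water may itself aggregate the ceria, so presaturation could speed its fall onto an interface that repels it. The bicone would read the accumulating deposit as an ever stiffer film.

We will therefore vary water content directly, especially as the mechanism is only inferred from silica. Each loading will stand for three days in dry, partly wet and saturated octanol, and in dry octanol over buffer, with the cell's material and oil depth reproduced. Haze and supernatant concentration will be logged. The deposit is approximately ΔcH/(0.6ρd) monolayers, with Δc the mass concentration lost, H the oil depth, and ρ and d the particle density and diameter. If wetter oil promotes settling, analysis will cover only dried-oil runs before appreciable deposition.

A claim of assembly will require pendant drop tension below a particle-free blank, tested at several pH values with impurities excluded. Unchanged tension alongside haze and a continuing rise will be classed as probable sedimentation. That verdict will not exclude sparse adsorption or attachment under vigorous stirring.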